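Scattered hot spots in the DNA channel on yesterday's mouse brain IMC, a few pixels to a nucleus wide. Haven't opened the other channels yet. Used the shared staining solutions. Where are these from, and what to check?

My best bet is precipitated iridium intercalator, from an old working dilution or from solution drying on the section. Open the other channels first, including any unused masses, and look at the same coordinates. That takes five minutes and separates most of the causes.

If the spots appear in both iridium 191 and 193 but nowhere else, precipitate is likely, especially if they also sit on bare glass. Real iridium gives about 1.7 times as much 193 as 191. Make a fresh dilution from an unopened aliquot, typically 1:400 of the 125 µM stock in PBS, spin it at about 12,000 g for five minutes and use the top portion. Stain for 30 minutes in a humid chamber, wash well and finish in ultrapure water.

If they light up many unrelated channels, suspect dust or particles in the shared buffers. Use fresh, 0.2 µm filtered solutions in new plastic, and keep slides covered while drying.

If they coincide with histone H3, assuming it is in your panel, and lie within nuclei, they are probably real. Mouse nuclei have dense heterochromatin foci, and small glial nuclei can look much brighter than neuronal ones. Check that the display scaling isn't exaggerating them. Isolated single pixels in just one isotope are detector spikes, but those wouldn't explain the nucleus-sized spots.

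To test the shared solutions, take one spare section through them and another through fresh ones, then ablate a small region of each that includes some bare glass. Ask whether other users have seen the same thing, and keep a little of the old solutions for comparison. If both sections have spots, look at the slides, water and drying area.

Yesterday's run is probably usable. Mask confirmed artifacts before segmentation so they aren't counted as nuclei, since a standard hot pixel filter will miss the larger ones. If they are too numerous, segment on histone H3 instead.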